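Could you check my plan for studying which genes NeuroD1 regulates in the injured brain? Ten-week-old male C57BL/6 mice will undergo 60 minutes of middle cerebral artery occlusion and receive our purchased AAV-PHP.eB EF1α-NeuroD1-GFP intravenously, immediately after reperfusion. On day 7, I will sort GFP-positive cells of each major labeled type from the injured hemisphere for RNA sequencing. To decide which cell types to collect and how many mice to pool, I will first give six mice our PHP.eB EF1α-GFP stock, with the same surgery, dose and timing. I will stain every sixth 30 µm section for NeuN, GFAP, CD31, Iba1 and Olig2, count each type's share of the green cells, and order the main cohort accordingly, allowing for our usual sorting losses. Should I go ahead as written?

Your pilot is useful only if its green cells predict those you will sort. Surgery, dose and timing match, so injury-related changes in vector access should be represented. PHP.eB works well in C57BL/6 mice, and six animals with systematic sections should give a rough guide to the major populations. Histology overstates recovery after dissociation, but you have allowed for that.

The remaining mismatch is the cargo. The same capsid and promoter should give similar initial delivery, but you are collecting after seven days of expression. NeuroD1 is a fate-regulating transcription factor that could alter the survival, proliferation or markers of transduced cells. You need not assume true glia-to-neuron conversion for this to matter, because losing some labeled glia would be enough to change your pooling. The two-gene construct may also give dimmer GFP, and separately prepared stocks can differ in potency at the same nominal dose.

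None of these effects is established in your mice, but nothing in the pilot would reveal them. You could order a cohort around a population that is plentiful with GFP alone and scarce with NeuroD1.

I would therefore change the pilot before going ahead: run it with the purchased NeuroD1-GFP lot you will use for sequencing, keeping your surgery and staining as planned. Include a GFP-only group alongside it, since identifying regulated genes will require that control in the main experiment too. Record absolute numbers of green cells as well as shares, and set the pooling for each type by whichever vector yields fewer.

I expect overlapping cell types, with proportions or yields that may differ appreciably. I cannot predict the size of that difference, but I am confident that the actual vector is the sounder basis for your order.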